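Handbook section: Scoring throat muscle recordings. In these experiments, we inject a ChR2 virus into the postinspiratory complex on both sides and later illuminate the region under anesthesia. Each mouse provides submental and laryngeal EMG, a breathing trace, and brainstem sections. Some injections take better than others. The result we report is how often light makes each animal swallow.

Sparse, uneven expression can activate both muscle groups in reversed order, so counting every paired burst overstates swallowing.

1. Give water first, because it establishes normal timing. Light-evoked swallows may be smaller.
2. Spread pulses of 40–200 ms across the breath, because phase affects swallowing and varied lengths expose activity that follows the light.
3. Subtract submental peak time from laryngeal peak time, because swallows have a positive lag.
4. Regress burst duration on pulse duration for each mouse and pattern, because swallows outlast short pulses and have a slope near zero.
5. Score swallow, atypical mixed response, mainly laryngeal activation, or no response. Atypical means clear bursts on both channels that peak larynx first, stay within the pulse, and lengthen with it. Calling this laryngeal activation would hide the abnormality. Flag unclear trials.
6. Count transfected neurons per side, blind to the EMG, because either number or asymmetry may matter. Report atypical mice separately.

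The link to expression rests on little evidence, so check it against your own histology and set no count cutoff.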